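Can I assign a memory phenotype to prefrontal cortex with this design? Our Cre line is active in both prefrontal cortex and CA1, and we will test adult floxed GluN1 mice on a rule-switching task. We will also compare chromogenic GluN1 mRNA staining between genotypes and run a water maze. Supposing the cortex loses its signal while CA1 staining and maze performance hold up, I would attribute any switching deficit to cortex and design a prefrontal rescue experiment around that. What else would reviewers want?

Cre is active in CA1, the very region your argument needs to exclude. Near-normal staining there can coexist with normal hippocampus-dependent memory and no detectable spontaneous NMDA currents in roughly half the pyramidal cells. This is known from adults of one line with one probe, so your fraction may differ. Stained cells might conceal deleted neighbors, but that explanation is untested.

Before building the rescue, patch individual neurons. This is the recommended check, though nobody has benchmarked it against a separate cell-by-cell measure of deletion.

1. Use several mutants and floxed littermates at the age of staining and testing, with genotypes hidden. Sample CA1 and both superficial and deep prefrontal layers, since deep neurons can keep their currents despite heavy superficial loss.
2. Hold cells at −77 mV in magnesium-free solution with 15 µM glycine, 12.5 µM gabazine, 1 µM CGP55845 and 100 µM ZD7288.
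3. Where spontaneous events are clear, apply 20 µM NBQX. Remaining slow events that disappear in 50 µM D-AP5 make the cell positive. Complete silence in NBQX makes it negative.
4. To overrule the stain, stimulate inputs to negative cells and controls with and without NBQX, ahead of D-AP5. Real loss is supported when the AMPA response is present but the NMDA response seen in controls is missing. A clear NMDA response shows that spontaneous scoring overlooked receptors.
5. If many controls score negative, base the whole comparison on evoked currents.

When almost every mutant CA1 cell is positive, state an upper bound on the negative fraction and allow that currents could still be smaller. When many are negative against positive controls, publish the fraction and its confidence interval, and design the rescue with CA1 still counted as a candidate source of the deficit.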